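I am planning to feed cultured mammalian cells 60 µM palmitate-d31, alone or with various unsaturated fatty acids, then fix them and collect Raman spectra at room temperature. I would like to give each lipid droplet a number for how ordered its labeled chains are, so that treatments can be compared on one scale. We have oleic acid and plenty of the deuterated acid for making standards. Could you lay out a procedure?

The C–D band near 2100 cm⁻¹ is narrow when chains are ordered, and it widens and moves to higher wavenumber as they lose order. To turn that shape into a number, you need references that look like your droplets.

Blends of your two acids vary with ratio, which makes them seem suitable. In fixed HeLa cells loaded with palmitate, however, no ratio reproduces the droplet band. The free acids might not mix fully, or their packing might differ from that of esterified chains. Use unlabeled dioleoylphosphatidylcholine (DOPC) with dipalmitoylphosphatidylcholine-d62 (DPPC-d62). Although droplets are mostly neutral lipid, this pair spans nearly the full range in those cells, with palmitate-loaded droplets close to pure DPPC-d62.

1. Dry spots of DOPC/DPPC-d62 and of oleic/palmitic-d31 acid at ratios of 0, 1, 2, 4 and 8, where 0 is the deuterated lipid alone. Measure several positions on each.
2. Your cell line could behave differently, so overlay droplets from your most saturated and most unsaturated treatments, fixed and imaged as planned. Look for positions that agree and a close match at both extremes. The most ordered droplets can peak just below pure DPPC-d62.
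3. If the phospholipids pass, prepare ratios from 0 to 8 in steps of 0.5 and measure about ten positions per spot.
4. Normalize the spectra over 2000–2300 cm⁻¹ and interpolate between ratios.
5. Fit each cell spectrum as a reference plus background and a linear baseline. The best ratio is an order index, with lower values meaning more order. It does not give the droplet's composition.

Order the two phospholipids and run the overlay before the full treatment panel. Report any droplet that lies past either end of the series as out of range.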